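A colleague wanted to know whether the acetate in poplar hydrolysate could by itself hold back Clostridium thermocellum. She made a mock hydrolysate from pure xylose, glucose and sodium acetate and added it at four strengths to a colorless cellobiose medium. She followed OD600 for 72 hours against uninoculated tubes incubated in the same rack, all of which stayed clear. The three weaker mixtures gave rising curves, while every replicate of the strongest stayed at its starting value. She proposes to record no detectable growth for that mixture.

Record the strongest mixture as showing no detectable growth within 72 hours, and keep the readings as they are. The uninoculated tubes are suitable blanks for this experiment.

A flat curve deserves more suspicion when the medium contains real, brown pretreatment liquor. Wild-type and tolerant C. thermocellum can both lighten poplar hydrolysate, even to the point of reading below a blank incubated beside them. Lost color can then cancel the turbidity of modest growth, and a negative verdict needs the culture's own supernatant as a blank, or a separate biomass assay.

Her mixture, however, consists of pure sugars and acetate in a colorless base. These ingredients absorb essentially nothing at 600 nm, and cells cannot remove absorbance that was never present. The clear blanks give no sign of precipitation, and the rising curves at lower strengths show that the inoculum was viable. Centrifuging each sample would add work without changing the interpretation.

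She should keep the time limit in her conclusion, since inhibited cultures sometimes start much later than the third day.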